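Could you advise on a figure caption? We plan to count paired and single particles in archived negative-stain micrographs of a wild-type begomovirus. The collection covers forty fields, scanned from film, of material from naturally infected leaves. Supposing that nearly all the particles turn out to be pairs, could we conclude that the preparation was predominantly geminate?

You would be inferring a structure from its outline, which misleads whenever something else of similar shape is common in the sample. A mitochondrion that is probably budding, for instance, can get the same shape score as a fused tubule.

For geminiviruses, the mimic is the double, two separate isometric shells lying together. Coat protein expressed separately with full-length DNA can give many of them, banding like wild type even when it cannot form the geminate interface. In such material, only pairs with a straight, full-width junction can be called geminate.

Your particles, however, come from a natural wild-type infection, which gives almost entirely geminates. There is no large population of doubles to inflate your figure. Count pairs and singles as planned, and if pairs dominate, describe the preparation as predominantly geminate.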